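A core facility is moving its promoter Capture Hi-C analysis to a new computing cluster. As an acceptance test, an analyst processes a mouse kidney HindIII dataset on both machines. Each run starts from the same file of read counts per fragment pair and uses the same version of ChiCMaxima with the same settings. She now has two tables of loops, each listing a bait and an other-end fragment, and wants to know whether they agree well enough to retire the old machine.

Most analysts would first join the tables on bait and other-end fragment and count the identical rows. Here that is the right test.

Exact joining misleads when loops are called separately from independent libraries. Each library samples ligation products sparsely, so a shared peak often has its summit on different fragments. Good replicates may then agree on under a tenth of ChiCMaxima calls, or about half of GOTHiC calls, without the higher rate implying better loops. Such comparisons need a tolerance chosen from nearest-call distances, typically 20 kb, which is too coarse to pinpoint enhancers. Experience varies between labs, so check those rates on your own replicates.

These two runs, however, read the same counts. No second sample of molecules was drawn, and smoothing identical counts with identical settings should give identical maxima. Proceed as usual:

1. Confirm by checksum that the input and annotation files survived the transfer, and check that both runs finished.
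2. Give each call a key made of its bait identifier and its other-end chromosome, start and end. Check that keys are unique within each table.
3. Perform a full outer join on that key. Count shared calls, S, calls found only on the old machine, A, and calls found only on the new one, B.
4. Report agreement as S/(S + A + B), stating that the denominator is all distinct calls. Expect a value of 1.
5. Trace any unmatched call through the smoothed values and filters, looking for changed software dependencies or numerical rounding at a tie or threshold.
6. Accept the new installation once every difference has been removed or explained.

Allowing nearby matches would weaken this test. An indexing error that moved every call by one fragment could pass almost unnoticed, and that is just the kind of fault the facility needs to catch.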